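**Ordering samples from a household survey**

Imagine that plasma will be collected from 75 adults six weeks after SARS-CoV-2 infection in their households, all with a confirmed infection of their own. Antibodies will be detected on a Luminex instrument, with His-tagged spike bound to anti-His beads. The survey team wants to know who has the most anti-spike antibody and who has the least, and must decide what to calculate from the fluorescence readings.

Rank the samples by signal strength. Dilute each plasma 1/100, a workable level, include antigen-free beads in every well, and calculate log(spike-bead signal / empty-bead signal).

The familiar EC50 agrees weakly or not at all with independent antibody measurements in this assay. The likely reason is that it ignores plateau height, which can vary between people by orders of magnitude. Single-dilution signal agrees well, as does the area under a background-subtracted titration curve over a common log-dilution range.

For this survey, use the 1/100 log ratio, placing the highest value first.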